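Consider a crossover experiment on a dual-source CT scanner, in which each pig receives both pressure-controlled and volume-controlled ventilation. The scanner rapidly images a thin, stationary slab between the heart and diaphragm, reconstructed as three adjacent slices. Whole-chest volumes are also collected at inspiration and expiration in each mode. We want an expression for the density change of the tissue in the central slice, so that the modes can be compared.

Let z be distance cranial to the central slice, and let E(z) and I(z) be mean density at expiration and inspiration. The scanner records

observed change = I(0) − E(0).

During inspiration, the tissue that began at zero travels a distance d caudally and ends at −d. Its own change is therefore

tissue change = I(−d) − E(0).

Over a few millimetres, the inspiratory profile is approximately straight, so I(z) ≈ I(0) + g × z. Substitution gives

tissue change ≈ observed change − g × d.

Only the local slope enters this expression, so better aeration in distant cranial lung is irrelevant. Just above the pig's diaphragm, density tends to rise towards the hila, with g around +3 HU/mm. The product g × d is then positive, meaning that denser tissue arrives and masks part of the fall. With d = 2 mm, an observed −55 HU corresponds to −61 HU in the tissue. The raw fall is conservative.

To obtain g, regress the three simultaneous inspiratory slice means on z. Use images taken during ventilation, because a held breath can recruit lung and alter the profile. Exclude large vessels and bronchi consistently so that they do not distort the means.

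To obtain d, deformably register the expiratory volume to the inspiratory one, inspect the alignment, and average caudal displacement over the slice. Repeat for each mode and PEEP, and examine ventral-to-dorsal bands separately, since they move unequally. Apply the formula before comparing modes. The gap between slab and whole-lung changes cannot replace g × d, because it may also contain regional and breath-hold effects.

Finally, the derivation predicts that fixed-plane change minus tracked-tissue change will be close to g × d. Test this in your volumes, as direct validation is lacking and laboratories have reached differing results on the gradient. Another level, posture or injury model requires a new measurement of g.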